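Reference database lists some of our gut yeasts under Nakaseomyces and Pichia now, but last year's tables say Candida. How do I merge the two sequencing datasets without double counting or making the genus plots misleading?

Reclassify both datasets together against one database release. If the primers match, reprocess the reads with identical trimming, merge by exact ASV sequence, and then assign taxonomy. If they differ, classify separately and combine at species level. Either way, include run as a batch variable and keep resequenced samples only once.

With only tables, map species synonyms through Index Fungorum or MycoBank and sum synonymous rows within each sample. Candida glabrata becomes Nakaseomyces glabratus and C. krusei becomes Pichia kudriavzevii, while C. albicans stays put. Rebuild genus totals afterward, leaving old "Candida sp." entries labeled unresolved.

Put the former names in your legend, and plot by year as a check, since Candida falling just as Nakaseomyces rises suggests a missed synonym.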